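One structure often supports several functions, so an alteration intended to abolish one can quietly damage another.

In yeast, the lysines of a fluorescent reporter are replaced so that chains stalled on ribosomes escape destruction and can be watched aggregating. But the lysine-free protein accumulates poorly, possibly because it misfolds. Plain extracts show no aggregates, which may say more about the reporter than about stalling.

In the RNA export protein Rev of an equine virus, a mutation chosen to prevent copies from joining together also spoils nuclear localization. Export collapses, and joining receives all the credit. Adding a nuclear localization signal revives expression from short transcripts, separating the two defects.

Worked case.

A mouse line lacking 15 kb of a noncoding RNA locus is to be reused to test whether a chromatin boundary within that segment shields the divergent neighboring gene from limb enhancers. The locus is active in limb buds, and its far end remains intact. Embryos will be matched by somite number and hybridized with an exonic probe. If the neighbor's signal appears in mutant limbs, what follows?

The boundary, like the lysines or Rev's contact site, is the intended target. The counterpart of folding or localization is the segment's ability to end transcripts. An unannotated antisense RNA starting in the surviving end could now extend through the neighbor, where the probe would detect it. Limbs would stain with the neighbor's promoter still off, and the boundary would seem more important than it is. How often this happens is unknown.

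Staining alone therefore cannot establish lost insulation. Deletions can remove termination signals from both strands, and divergent orientation gives no protection. Sequence limb RNA from both genotypes by a stranded method, and trace coverage from one flanking gene through the other. Assemble mutant reads de novo to find transcripts that cross the junction and join the neighbor. If adequate coverage shows none, readthrough is unlikely. If they appear, leave the boundary's role open and, as with Rev's added signal, put back just the second function by inserting a terminator, which should remove any staining due to readthrough.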